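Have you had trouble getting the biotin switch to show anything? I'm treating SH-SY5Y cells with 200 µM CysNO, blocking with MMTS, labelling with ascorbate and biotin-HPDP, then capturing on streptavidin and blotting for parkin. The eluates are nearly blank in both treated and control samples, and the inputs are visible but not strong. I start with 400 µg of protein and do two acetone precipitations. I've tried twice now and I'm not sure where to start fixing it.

My best bet is too little parkin going in. Blank eluates are common with this assay because only a few percent of a protein may be nitrosylated, so a modest input band can mean an undetectable eluate. Start with 1 to 2 mg, load the whole eluate beside 1 to 2% input, and check recovery after each precipitation. Use three volumes of cold acetone for 20 minutes at −20°C, and don't overdry the pellets.

Next most likely is weak labelling. Leftover MMTS reblocks the thiols that ascorbate exposes, so wash the pellet four times with 70% acetone. Some protocols also use too little ascorbate. Try 20 mM fresh sodium ascorbate with about 0.4 mM biotin-HPDP for an hour at room temperature.

The nitrosothiols could also be missing from the start. Make CysNO immediately before use, check its concentration at 338 nm (extinction coefficient about 900 per molar per cm), and treat for 15 minutes in HBSS, since amino acids in medium compete for uptake. Lyse with 1 mM EDTA and 0.1 mM neocuproine, avoid DTT, and protect from light.

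To tell these apart, run one experiment with untreated cells, treated cells, and lysate exposed directly to 200 µM CysNO, including a no-ascorbate control. Before capture, run a little of each without reductant and probe with streptavidin-HRP. A strong, ascorbate-dependent ladder from treated cells means the chemistry works. A ladder only from treated lysate points to the cell treatment, and no ladder points to labelling or dead donor.

Blot the eluates for GAPDH too, as it is readily nitrosylated. GAPDH without parkin suggests an abundance problem. If both are absent despite a good ladder, remove free biotin-HPDP more thoroughly, since it competes for the beads, and elute by heating in sample buffer with 100 mM DTT.

If parkin alone stays undetectable, overexpress a tagged version or try SNO-RAC, which combines labelling and capture and loses less material.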